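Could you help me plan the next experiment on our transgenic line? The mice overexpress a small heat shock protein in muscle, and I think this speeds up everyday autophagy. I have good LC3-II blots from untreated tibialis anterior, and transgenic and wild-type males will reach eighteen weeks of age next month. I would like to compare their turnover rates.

An LC3-II band arises from ongoing autophagosome formation and disposal, so its intensity alone gives no rate. Inject colchicine (0.4 mg/kg intraperitoneally) or vehicle on two consecutive mornings, harvest on the third, and compare each genotype's increase over vehicle.

Start with fed wild types. They generally accumulate LC3-II, although some labs find otherwise. If yours do, keep everyone fed. If they do not, or induced flux becomes your interest, add arms with a short, approved, closely watched fast during dosing. Avoid increasing colchicine, because 0.6 mg/kg can be fatal.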